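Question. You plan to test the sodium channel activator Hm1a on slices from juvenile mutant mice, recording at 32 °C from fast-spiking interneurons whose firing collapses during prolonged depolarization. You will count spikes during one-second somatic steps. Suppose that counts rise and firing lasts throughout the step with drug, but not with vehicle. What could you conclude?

Model answer. The stimulus is prolonged and skips the cell's normal input route. Such a test can overlook a drug when the affected process contributes little to the readout. In CA1, steps can miss Hm1a, probably by bypassing dendritic amplification, whereas a fixed synaptic shock initially giving 50% firing reveals it in oriens interneurons and wild-type pyramidal cells.

These cells, however, fail during sustained firing. A long step exposes that very failure and leaves room for improvement, so it is an appropriate assay. Conclude that Hm1a improves sustained firing in these interneurons, and report the spike counts against vehicle as planned.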